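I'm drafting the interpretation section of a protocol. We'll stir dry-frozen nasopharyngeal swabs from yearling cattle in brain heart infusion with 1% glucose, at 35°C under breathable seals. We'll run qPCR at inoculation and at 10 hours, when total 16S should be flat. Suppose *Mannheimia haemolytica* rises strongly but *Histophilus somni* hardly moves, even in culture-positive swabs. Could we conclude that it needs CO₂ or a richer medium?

You would be inferring inability from one endpoint, chosen to fit a different process. A response that has barely begun gives much the same reading as one that will never come. Neurobiologists meet this when they tie a sea slug nerve and examine it a day later, as transport rates suggest. Staining looks unchanged, yet fades on one side by day three, probably through the slower process of degeneration.

Total growth is your equivalent of the transport rate. It mostly reports abundant organisms, and can stay flat while a minor one multiplies. You could conclude only that *H. somni* showed little enrichment by 10 hours. Going further might lead you to drop a detectable target.

In fact, its pure-culture needs don't prevent enrichment from these swabs. Neighboring bacteria or swab material might supply them, though that is untested. Sparse evidence places its peak near 14 hours, long after the 8-hour plateau of *M. haemolytica*. Amend the protocol to take 1 mL at baseline and every second hour from 8 to at least 16. Include culture-negative swabs, plot them separately, and let the *H. somni* curve in the positives determine your harvest.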